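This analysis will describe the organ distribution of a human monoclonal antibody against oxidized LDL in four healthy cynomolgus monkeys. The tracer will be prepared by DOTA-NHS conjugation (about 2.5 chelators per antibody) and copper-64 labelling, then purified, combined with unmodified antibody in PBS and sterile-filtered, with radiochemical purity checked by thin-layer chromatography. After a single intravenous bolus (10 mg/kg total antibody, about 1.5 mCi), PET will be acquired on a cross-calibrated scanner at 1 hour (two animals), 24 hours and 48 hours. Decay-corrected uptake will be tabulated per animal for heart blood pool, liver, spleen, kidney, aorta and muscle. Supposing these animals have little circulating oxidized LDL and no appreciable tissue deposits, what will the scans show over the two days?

With almost no antigen to find, I start from how an ordinary IgG behaves: it mixes into plasma, seeps slowly into tissue and is protected by FcRn for far longer than two days. I then ask whether the preparation changes that.

DOTA-NHS reacts with lysines, so it could hit one in a binding site. At about 2.5 chelators spread over dozens of lysines, I would expect most binding to survive. More to the point, even a large loss would barely change these images, because there is no appreciable target. Conjugation could also alter charge or cause aggregates, which thin-layer chromatography would miss and the liver and spleen would collect. That would need a substantial damaged fraction, which is unlikely with such light substitution. PBS and filtration should do little beyond losing some material, and the unmodified antibody limits adsorption.

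Next I consider the copper. DOTA holds it imperfectly in vivo, and released copper goes largely to the liver, some returning to blood on ceruloplasmin. I think this will happen to a modest degree, raising late liver values without overturning the pattern. Its 12.7-hour half-life also leaves only about 27% of the activity at 24 hours and 7% at 48 hours. The remaining 0.11 mCi or so is enough for large organs, though muscle and aorta will be noisy.

I therefore expect a normal, blood-dominated antibody distribution. At 1 hour the heart and great vessels will be brightest, with liver, spleen and kidney visible mainly through their blood content. Decay-corrected blood activity should fall to very roughly half by 24 to 48 hours. Spleen and kidney should broadly follow it, while liver declines less or holds level, and muscle stays low. The aorta should track the blood pool, with no focal wall uptake. I would not read persistent liver signal as binding to oxidized LDL.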